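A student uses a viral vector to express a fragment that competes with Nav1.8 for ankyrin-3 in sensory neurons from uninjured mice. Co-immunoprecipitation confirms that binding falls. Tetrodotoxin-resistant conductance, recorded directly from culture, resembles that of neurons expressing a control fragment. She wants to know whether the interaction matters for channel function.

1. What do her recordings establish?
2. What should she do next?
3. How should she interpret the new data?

**Answer 1.** Conductance in resting neurons depends little on this interaction, whereas conductance in sensitized neurons does. Her recordings therefore cannot distinguish an effective fragment from a useless one.

**Answer 2.** After expression is established, she should expose both groups to 250 µM 8-Br-cAMP for 30 minutes at 37°C and record immediately, retaining some unstimulated coverslips.

**Answer 3.** Lower conductance than in stimulated controls indicates activity. Because the evidence behind this approach is limited, she must verify that stimulation raises control conductance before trusting any negative result.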